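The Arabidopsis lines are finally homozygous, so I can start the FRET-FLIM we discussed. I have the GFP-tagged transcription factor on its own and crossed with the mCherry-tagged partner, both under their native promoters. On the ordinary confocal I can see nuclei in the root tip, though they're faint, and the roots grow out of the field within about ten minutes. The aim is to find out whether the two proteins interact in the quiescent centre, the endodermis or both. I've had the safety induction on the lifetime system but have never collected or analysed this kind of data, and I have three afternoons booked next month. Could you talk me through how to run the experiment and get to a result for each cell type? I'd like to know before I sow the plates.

I'd compare GFP lifetimes in donor-only and crossed plants, separately for each cell type. Interaction should shorten the lifetime from around 2.4 to 2.6 ns, often by just 0.1 to 0.2 ns. Stagger sowing to have five-day-old seedlings each afternoon, including wild type for autofluorescence. If available, add a GFP-mCherry fusion as a positive control and your donor with an unrelated nuclear mCherry as a negative.

Mount roots in liquid half-strength MS under an agar slab in a coverslip chamber. Skip propidium iodide, which contaminates the mCherry channel, and identify cells by transmitted light. Practise this beforehand. Acquisitions of 60 to 90 seconds, recentring between them, should cope with growth, and saving individual frames lets you correct drift.

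Spend the first afternoon on settings, ideally with the facility manager. Start with a 40x or 63x water objective, 485 nm excitation at 40 MHz, 500 to 540 nm detection and 256 by 256 pixels. Keep bleaching below about 10%, and record the instrument response using quenched fluorescein. On the other afternoons, alternate genotypes at fixed settings, aiming for 10 to 15 roots each in total. Take an mCherry image after each measurement.

In the system's software, outline each nucleus and pool its photons into one decay, aiming for 10,000. Expect two to four quiescent centre nuclei and five to ten endodermal nuclei per root. If they're too faint, pool by cell type within each root. Fit a single exponential using the instrument response, and check that dimmer nuclei don't read shorter, since autofluorescence can mimic FRET.

Average by cell type within each root, then compare genotypes with roots as replicates and day as a blocking factor. Report each difference with its confidence interval, plus apparent FRET efficiency (one minus the crossed lifetime divided by the donor-only lifetime). Shortening on both days supports interaction there. No shift is less conclusive, because the partner may be scarce or the tags too far apart.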